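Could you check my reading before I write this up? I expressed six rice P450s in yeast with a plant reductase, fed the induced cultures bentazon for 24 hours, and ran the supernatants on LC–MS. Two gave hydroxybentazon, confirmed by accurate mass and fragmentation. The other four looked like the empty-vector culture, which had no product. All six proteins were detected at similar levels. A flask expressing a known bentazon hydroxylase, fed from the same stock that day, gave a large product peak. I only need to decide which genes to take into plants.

Marking the four blanks as uninterpretable would hold up a sound screen. A blank misleads when the assay format cannot reveal turnover of the herbicide being tested. Intact yeast can miss nicosulfuron oxidation, probably because of poor uptake, and microsomes can miss oxidation of pinoxaden or clodinafop. A control fed some other compound would expose neither failure.

Your reference enzyme, however, converted bentazon itself, in intact cells, alongside the candidates. That shows that the herbicide reaches the enzyme, that the cells supply enough NADPH, and that the product can be found in the supernatant. The empty-vector flask shows that yeast alone does not account for it.

Go ahead with your reading. Report two enzymes as bentazon hydroxylases and four as giving no detectable product after 24 hours of feeding. State the substrate concentration and detection limit, and show both controls. Take the two positives into plants, with no need for a microsomal rescreen first. Describe the peaks as evidence of turnover, since culture feeding does not give specific activities.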